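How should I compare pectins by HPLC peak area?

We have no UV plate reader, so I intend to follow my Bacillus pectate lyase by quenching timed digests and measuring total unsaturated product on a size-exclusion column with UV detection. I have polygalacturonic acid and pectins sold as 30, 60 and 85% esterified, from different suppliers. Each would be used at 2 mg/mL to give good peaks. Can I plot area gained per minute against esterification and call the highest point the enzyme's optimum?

That plot could put the optimum at whichever bottle holds the most fragmented pectin. For some lyases, size outranks methylation as a predictor of rate. My own view is that the shorter chains are what speeds things up. The plot could also look misleadingly flat: when Km differs far more than Vmax, a roughly fivefold preference in dilute substrate can be gone at 2 mg/mL. Changing the detector removes neither risk, though your enzyme might escape both.

1. Measure methylation, size distribution, galacturonic acid and acetylation for every product. Your column can help with size if it is suitably calibrated.

2. Sonicate some of one methylated pectin, and verify that it has shortened without losing methyl groups. Digest it, the untreated material and polygalacturonic acid at 0.1 and 2 mg/mL. Subtract time-zero areas, include the long unsaturated products, and use only early, linear time points. See whether shortening alters the rate or dilution alters the preference.

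3. If size matters, you could first compare whichever of your pectins are similar in size. I wouldn't count on that working, and it leaves galacturonic acid content uncontrolled.

4. For a firmer separation, digest about fifteen characterized pectins, excluding rhamnogalacturonans, at 0.5 mg/mL in 50 mM Tris, pH 8.0, with 1 mM calcium chloride. Regress rate on standardized molecular weight, methylation, its square, galacturonic acid and acetylation. Check that size does not closely track methylation, and refit with one pectin removed at a time.

5. Take large pectins near 0, 55 and 80% methylation through a series from 0.01 to 2 mg/mL, checking that you can quantify the weakest samples. Look for a downturn from substrate inhibition before fitting. Compare Km and Vmax/Km, or just Vmax/Km if there is no plateau.

Spend your first HPLC session on the six conditions in step 2, and label your plot by product and concentration until the size analysis and curves point to the same optimum.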